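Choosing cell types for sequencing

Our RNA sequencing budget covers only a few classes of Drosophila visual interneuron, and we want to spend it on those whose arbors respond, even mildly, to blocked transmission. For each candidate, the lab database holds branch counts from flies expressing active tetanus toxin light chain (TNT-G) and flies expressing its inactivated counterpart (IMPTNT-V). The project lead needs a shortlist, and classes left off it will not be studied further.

Counts from IMPTNT-V flies can already be slightly shifted, perhaps by residual toxin activity, so responsive classes may look unresponsive.

1. Before rejecting a class, image matched reporter-only flies alongside both toxin genotypes to establish normal branching.
2. Compare each toxin line with that baseline and with the other, using confidence intervals. This exposes any change the control conceals.
3. Shortlist on TNT-G versus reporter-only, flagging classes where both lines shift equally, since that could be nonspecific.
4. Check every class separately, because evidence for the control's effect is limited to one cell type.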